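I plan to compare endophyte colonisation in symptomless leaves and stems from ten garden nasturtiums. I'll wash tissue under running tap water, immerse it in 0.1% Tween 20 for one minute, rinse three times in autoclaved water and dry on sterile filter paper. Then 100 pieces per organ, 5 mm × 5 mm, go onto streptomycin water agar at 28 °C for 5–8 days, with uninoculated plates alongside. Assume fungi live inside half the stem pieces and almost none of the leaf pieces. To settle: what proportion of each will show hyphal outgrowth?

Let's follow the fungi that could reach the agar. We have those inside the tissue, plus the spores and hyphae that garden plants carry on their surfaces. Tap water, Tween 20 and sterile rinses remove loose material, but nothing in this sequence kills what stays attached. Streptomycin suppresses bacteria, and the cut tissue feeds fungi even on water agar.

Could washing be enough? Nasturtium leaves are waxy and shed dirt well, so they may start relatively clean. But each piece has about 50 mm² of surface across its two faces, and one surviving propagule can make it positive. As a rough illustration, an average of only one or two per piece would give outgrowth from 63–86% of leaf pieces with no endophytes at all. The same load would lift stems from 50% to about 82–93%. Our uninoculated plates would stay clean, because they never touch a plant surface.

So we should expect outgrowth from most pieces of both organs, possibly nearly all, with the true difference largely hidden. The exact proportions depend on surface load and would not measure endophyte colonisation. To approach half for stems and almost none for leaves, we need to sterilise the surfaces before cutting. We could pilot 70% ethanol for 30 seconds, about 1% sodium hypochlorite for one to two minutes, then sterile rinses. We should imprint treated tissue on agar and plate the final rinse, choosing the mildest treatment that leaves both clean so that fungi inside these thin leaves survive.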